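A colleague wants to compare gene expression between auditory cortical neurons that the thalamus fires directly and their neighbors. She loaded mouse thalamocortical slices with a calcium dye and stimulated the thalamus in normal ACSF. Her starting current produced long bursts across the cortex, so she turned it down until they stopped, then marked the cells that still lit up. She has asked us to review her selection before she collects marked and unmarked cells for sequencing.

The current was lowered until the bursts stopped, and that decision shapes both sequencing groups. Those bursts are probably UP states, which in auditory slices often need less current than short-latency spikes do. Many true targets may therefore sit in her unmarked group, blurring any expression difference. Simply restoring the current would fill the marked group with network-driven cells.

She should redo the selection before collecting anything. While recording in layer 5, she should raise the current until four pulses at 40 Hz evoke UP states on consecutive trials. She should then switch to ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate. If the bursts vanish at that current and the early field potential holds, she can mark cells from an average of at least nine burst-free trials, then confirm recovery on washout.

Patching a subset should show latencies under 10 ms and jitter under 1 ms. High divalents raise spike threshold, so some unmarked cells may still be targets. Evidence for the threshold ordering is slim, and stepping through currents while patching would test it in her preparation.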